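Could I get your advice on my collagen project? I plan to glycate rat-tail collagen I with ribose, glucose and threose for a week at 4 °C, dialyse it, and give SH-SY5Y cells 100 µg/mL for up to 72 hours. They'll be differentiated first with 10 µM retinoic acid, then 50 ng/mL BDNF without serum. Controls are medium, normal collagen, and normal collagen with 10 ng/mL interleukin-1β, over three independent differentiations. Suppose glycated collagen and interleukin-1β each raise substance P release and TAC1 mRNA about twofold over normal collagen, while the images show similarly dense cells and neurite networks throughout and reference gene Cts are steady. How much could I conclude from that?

Sugars react with collagen's amino groups, and the early adducts mature into advanced glycation products. That's slow at 4 °C, so I'd expect the most modification from threose and the least from glucose. Dialysis then removes free sugar, leaving modified collagen to compare with the same dose of normal collagen.

Could twice the substance P just mean more surviving cells or neurites, given that collagen affects attachment? That would take something like a doubling, which your images would show. Nor would cell number explain a doubling of TAC1 against steady reference genes. And with message and peptide rising together, simple leakage from damaged cells is a poor fit.

So, if it holds across your three differentiations, you can conclude that glycated collagen increases TAC1 expression and substance P release in differentiated SH-SY5Y cells, by about as much as 10 ng/mL interleukin-1β does. That supports the idea that glycated matrix can promote pain-related neuropeptide signalling in neuron-like cells. Which receptor carries the signal would be the next project.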